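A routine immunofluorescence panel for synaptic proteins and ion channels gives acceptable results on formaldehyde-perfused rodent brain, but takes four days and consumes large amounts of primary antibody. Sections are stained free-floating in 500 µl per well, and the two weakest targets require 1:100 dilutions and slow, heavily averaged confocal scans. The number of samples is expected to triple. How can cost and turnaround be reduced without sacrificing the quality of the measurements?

Start by cutting the staining volume and amplifying the two weak targets, which probably account for most of your antibody cost and microscope time.

Use 200 to 250 µl in 48-well plates, with two or three sections from one animal per well, provided they move freely. Seal the plates against evaporation, and wash in large volumes using mesh inserts.

For the weak pair, try tyramide amplification with primaries at 1:500, 1:2,000 and 1:5,000 and a 5 to 10 minute reaction. Quench endogenous peroxidase first, and inactivate HRP between targets. Brighter labelling should allow much less averaging. Tyramide suits counting, but is nonlinear and can enlarge puncta, so use bright conventional secondaries if you measure intensity or size.

In that case, improve epitope access instead, since fixation often masks synaptic proteins and channels. Shorten postfixation to 1 to 2 hours, or treat existing sections with pH 6 citrate at 80°C for 30 minutes. If a channel stays weak, try another antibody or glyoxal fixation. Glyoxal does not help every antibody, so pilot it with the whole panel.

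A two-day schedule is usually realistic for 30 to 40 µm sections: block for an hour, incubate compatible primaries together overnight, then apply secondaries for two hours. Sequential tyramide rounds may add a day.

Before switching, compare both protocols on adjacent sections from three or four brains (or matched brains if the fixative changes), checking your actual measurements and labelling depth. Then buy single antibody lots and balance groups across batches.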